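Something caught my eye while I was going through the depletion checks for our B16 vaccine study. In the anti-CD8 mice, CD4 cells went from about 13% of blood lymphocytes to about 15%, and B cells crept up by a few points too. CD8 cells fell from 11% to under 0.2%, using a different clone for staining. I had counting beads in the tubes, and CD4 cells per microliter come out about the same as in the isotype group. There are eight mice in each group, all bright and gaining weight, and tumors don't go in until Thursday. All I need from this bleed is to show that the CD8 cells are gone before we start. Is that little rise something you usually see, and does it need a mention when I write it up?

Yes, that rise is expected, and nothing is wrong. Removing the CD8 cells takes about 11% of the lymphocytes out of the denominator, so everything left becomes a larger share. Your 13% divided by 0.89 is 14.6%, almost exactly what you saw, and the same arithmetic lifts B cells by a few points. The bead counts confirm that CD4 numbers haven't changed.

You also have what you need from this bleed. Going from 11% to under 0.2% is better than 98% depletion, and staining with a different, noncompeting clone guards against the injected antibody simply masking CD8. Go ahead with the tumors on Thursday.

The rise needs a sentence at most. For the write-up, I would include:

- The depleting and staining clones, dose, schedule and timing of the bleed.
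- A representative CD4 versus CD8 plot for each group, with CD8 cells per microliter for individual mice.
- A line such as, "Anti-CD8 treatment reduced circulating CD8 T cells by more than 98% before tumor implantation, while absolute CD4 T cell counts were similar to those in isotype controls."

If you show the percentages, note in the legend that the small increases reflect the loss of CD8 cells from the gate. Keep your maintenance doses on schedule, and use the same panel at the endpoint to show that depletion held.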